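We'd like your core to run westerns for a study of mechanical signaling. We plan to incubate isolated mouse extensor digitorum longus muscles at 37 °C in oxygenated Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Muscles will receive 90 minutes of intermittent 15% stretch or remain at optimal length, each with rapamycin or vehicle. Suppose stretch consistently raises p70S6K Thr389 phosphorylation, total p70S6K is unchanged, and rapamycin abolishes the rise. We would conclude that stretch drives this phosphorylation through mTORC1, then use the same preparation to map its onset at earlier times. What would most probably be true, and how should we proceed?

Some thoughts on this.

The first thing to consider is what reaches the fibers. An isolated muscle receives oxygen by diffusion, and at 37 °C its center can become hypoxic over 90 minutes. Mouse extensor digitorum longus is thin, however, and passive stretch costs much less energy than contraction. Energy stress also tends to suppress mTORC1, so it would more likely shrink the response than create it. Stretch could improve nutrient access, but glucose and amino acids are plentiful in both groups, making this a weak explanation for a consistent rise.

Next comes the route from muscle to blot. Damaged fibers could leak soluble kinase, or stretch could shift it into a pellet that is discarded. Unchanged total p70S6K argues against either being substantial. Nonmuscle cells contribute to the lysate too, but fibers supply most of the material, and the proposed conclusion concerns the whole muscle anyway.

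The remaining issue is what rapamycin establishes. Thr389 is a direct mTORC1 site, and an exposure this short should largely spare mTORC2. Because rapamycin also lowers basal phosphorylation, the result shows that mTORC1 is required without strictly excluding a contribution from slower dephosphorylation. That leaves the upstream mechanism open but does not undermine the stated conclusion. Earlier sampling could pick up signaling left over from dissection, although equally handled muscles held at optimal length account for that.

Most probably, stretch does increase Thr389 phosphorylation through mTORC1, and the westerns and onset study should go ahead as planned. Keep the same equilibration period and an unstretched control at each time, freeze promptly, and report phosphorylated relative to total p70S6K as usual.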